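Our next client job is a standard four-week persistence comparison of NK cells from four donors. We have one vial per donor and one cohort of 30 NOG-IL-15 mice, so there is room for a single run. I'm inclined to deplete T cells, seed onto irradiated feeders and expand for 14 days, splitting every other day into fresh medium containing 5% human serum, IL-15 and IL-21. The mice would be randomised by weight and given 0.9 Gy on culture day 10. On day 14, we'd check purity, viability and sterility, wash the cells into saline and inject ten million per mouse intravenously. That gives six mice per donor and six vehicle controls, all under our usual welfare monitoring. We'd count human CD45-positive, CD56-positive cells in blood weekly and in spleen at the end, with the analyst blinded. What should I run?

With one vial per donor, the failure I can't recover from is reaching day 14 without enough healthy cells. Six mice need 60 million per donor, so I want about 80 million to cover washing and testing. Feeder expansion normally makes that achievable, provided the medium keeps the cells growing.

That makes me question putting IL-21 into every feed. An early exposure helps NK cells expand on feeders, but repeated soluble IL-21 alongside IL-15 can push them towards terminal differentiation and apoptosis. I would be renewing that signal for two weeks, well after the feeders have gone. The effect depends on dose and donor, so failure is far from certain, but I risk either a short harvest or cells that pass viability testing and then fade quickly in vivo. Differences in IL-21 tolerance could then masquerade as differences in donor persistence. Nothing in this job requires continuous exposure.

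The same question applies to IL-15: do the cells need it right up to injection, and what might that do to the recipients? I would naturally keep feeding cytokine-dependent cells, and it takes experimental evidence, so far limited, to suggest otherwise. NK cells transferred fully activated can cause weight loss within 24–48 hours, possibly through interferon-gamma. It usually passes, but some donors cause losses severe enough to thin their groups, which monitoring would only record. Withdrawing all cytokines for the last two to four days tends to avoid this while preserving engraftment in hosts that supply human IL-15. Other laboratories' findings are mixed, so I'll verify both cell health and tolerance.

I'll grow spare cells, give 0.9 Gy on day 10, and move every donor into cytokine-free medium after a wash on day 12, cutting IL-21 exposure too. After checking viability on day 14, I'll inject ten million live cells per mouse and weigh daily, watching the first two days closely. The four-week readout stays as planned.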